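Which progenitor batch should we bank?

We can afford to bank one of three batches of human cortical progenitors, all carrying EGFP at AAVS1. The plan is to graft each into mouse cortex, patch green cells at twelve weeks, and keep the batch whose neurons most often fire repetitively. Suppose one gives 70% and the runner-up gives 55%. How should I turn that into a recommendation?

Best answer: Those percentages would rank the batches' EGFP-positive neurons, and your recommendation needs to say so. In this kind of graft, some human neurons carry little or no visible EGFP despite the AAVS1 insertion, and they never get patched. This rests on microscopy with no counts behind it, so there is no standard correction factor. Whether the dark neurons fire like the green ones is unsettled.

Treat each batch as follows.

1. Include Alexa Fluor 594 in the internal solution. Fix the recorded slices and confirm that filled cells stain for STEM121, a human cytoplasmic marker. This establishes their origin, although the sample remains selected for greenness.

2. Prepare 18 µm fixed sections from the grafts. Block with 10% goat serum, 0.5% BSA and 0.3% Triton.

3. Incubate with antibodies against STEM121 and MAP2 overnight at 4 °C. Follow with secondaries for 1 hour at room temperature, reserving green for native EGFP.

4. Hide green while you select double-positive neurons. Then display it and calculate g, the fraction that are bright. MAP2 does not establish functional maturity, so do not count stained cells as firing cells.

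5. Call the repetitively firing fraction of green neurons p. Apart from sampling error, the fraction for all graft neurons lies between g × p and g × p + (1 − g). These limits correspond to none or all of the dark neurons firing repetitively.

For illustration, if g were 0.8 in both batches, your 70% would become 56–76% and your 55% would become 44–64%. Those ranges overlap, so the recordings alone would not establish which whole graft does better.

If the lead holds across mice and you must choose on these data, bank the 70% batch. Describe it as having the most repetitive firing among EGFP-positive neurons, and list each batch's missed fraction beside its score.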